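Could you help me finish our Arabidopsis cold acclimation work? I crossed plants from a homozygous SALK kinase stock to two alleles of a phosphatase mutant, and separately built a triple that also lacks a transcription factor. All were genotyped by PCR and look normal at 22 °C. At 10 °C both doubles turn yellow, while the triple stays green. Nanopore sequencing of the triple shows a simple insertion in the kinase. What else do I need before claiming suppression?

Your kinase insertion entered these lines through separate crosses, and you have sequenced only the green one. A PCR-homozygous stock can hold several structural versions that give identical bands and look alike at 22 °C. Both doubles could have inherited a large flanking rearrangement that the triple missed. Steps 2 and 3 matter most.

1. Identify the individual parent behind each line, and retrieve the seed generation used in the cold.

2. Get long reads from both doubles and any single mutants you compare. Resequence the triple if its reads came from another generation. Assemble the kinase locus line by line.

3. Plot windowed depth over the genome-wide median for several hundred kilobases either side, because duplications longer than a read can leave normal-looking flanks. Expect roughly 1 for no duplication, 1.5 for a heterozygous one and 2 for a homozygous one. Locate and orient breakpoints with split reads.

4. If you find a variant, screen individuals from every line and the SALK stock by breakpoint PCR or a copy-number assay. With n random plants, your chance of catching a type at frequency p is 1 − (1 − p)^n, so 29 plants give about 95% for a type at 10%.

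5. Grow the SALK stock at 10 °C and score each plant. Separate yellow and green classes would suggest hidden variation.

6. Remake the double with an independent kinase allele. Your two phosphatase alleles cannot control for anything linked to the shared insertion.

Claim suppression if yellowing follows the intended mutations across alleles, and test whether it cosegregates with any variant. Raised expression across neighbouring genes would support a dosage effect without identifying the responsible gene.

Evidence for such differences is limited to one locus, so your lines may well match. Until checked, describe each as homozygous for the insertion with flanking structure undetermined.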